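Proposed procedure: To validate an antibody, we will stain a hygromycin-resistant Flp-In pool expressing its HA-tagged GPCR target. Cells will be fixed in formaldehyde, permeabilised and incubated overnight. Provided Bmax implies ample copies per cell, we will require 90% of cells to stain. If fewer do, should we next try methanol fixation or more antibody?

Comments: The pass mark treats a reference that is positive in bulk as positive throughout. Whenever such a reference contains true blanks, an accurate test appears insensitive. Here a healthy Bmax could hide cells with almost no receptor, and you could discard a good antibody.

Neither hygromycin resistance nor a single insertion site ensures uniform expression. For reasons still unknown, some receptors give pools spanning undetectable to very high levels. Before altering the staining, do the following.

1. Treat the distribution as undetermined. At a fixed mean, calculate the expected score for a narrow population and for broad ones with 25% or 50% negatives.
2. Co-stain HA in the permeabilised cells, with thresholds from parental cells and counts from nuclei.
3. Apply the pass mark to clearly HA-positive cells, and revisit fixation or concentration if the antibody misses those.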